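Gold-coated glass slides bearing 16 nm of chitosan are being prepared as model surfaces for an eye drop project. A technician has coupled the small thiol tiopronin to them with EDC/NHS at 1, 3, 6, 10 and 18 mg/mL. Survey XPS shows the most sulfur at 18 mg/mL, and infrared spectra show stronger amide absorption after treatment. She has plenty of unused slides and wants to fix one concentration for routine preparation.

**Question 1. Her first step is to check that the chitosan is still in place. How does she do that, and why?**

She measures dry thickness by ellipsometry and quantifies XPS with Au 4f included, comparing the series with slides given buffer alone and EDC/NHS alone. Every finished mixture should be near pH 6.5 so that acid does not dissolve the film. A slide thinner than the buffer control has lost material, and increasing gold alongside that points to detachment. Being thinner than just the EDC/NHS slide may only mean fewer adducts.

This matters because nothing but adsorption holds the film down. Abundant thiol appears to replace it on the gold, so choosing the highest sulfur can mean choosing the worst damage.

**Question 2. Would a slide be acceptable if it showed no gold-bound sulfur?**

That alone would not be enough. She should fit high-resolution S 2p spectra with components near 162 eV for gold thiolate, near 164 eV for thiol or disulfide, and at 168–169 eV for oxidized sulfur or MES residue. Thiolate is grounds for rejection, but so is film loss without it, because thickness and gold change at lower concentrations. Her amide bands cannot settle the matter either, since EDC/NHS by itself strengthens absorption there.

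**Question 3. How does she make the final choice?**

Using only undamaged slides, she plots total sulfur multiplied by the 164 eV area fraction and picks the lowest concentration at which the curve levels off. A tiopronin treatment without EDC/NHS helps distinguish grafting from adsorption. Rejected slides receive no loading figure, even after a thiolate correction. She then soaks the chosen coating in simulated tear fluid for the intended period of use and verifies that film and thiol remain. The evidence for displacement is indirect and narrow, so her own series must establish the safe range for tiopronin.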